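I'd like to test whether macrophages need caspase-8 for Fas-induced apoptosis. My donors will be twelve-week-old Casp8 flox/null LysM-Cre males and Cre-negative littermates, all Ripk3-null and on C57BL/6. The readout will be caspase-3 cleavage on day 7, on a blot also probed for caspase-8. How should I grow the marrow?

Your cross resembles one that can go wrong. When an alteration harms dividing cells, those that dodge it inherit the culture. With RIPK3 present, flox/null marrow in L929 medium can yield only undeleted macrophages, possibly because one excision kills progenitors early. Flox/flox marrow in 100 ng/mL recombinant M-CSF can avoid this without blocking necroptosis. Experience differs between labs, so anyone relying on that recipe should verify deletion.

However, the takeover requires deleted cells to be at a disadvantage. The death that caspase-8 holds back depends on RIPK3, which your mice lack, and marrow missing both proteins makes macrophages readily.

Keep your donors and use your ordinary L929-conditioned medium or routine M-CSF dose. Replate on day 6 and stimulate on day 7. Your planned caspase-8 blot is all the confirmation that you need.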